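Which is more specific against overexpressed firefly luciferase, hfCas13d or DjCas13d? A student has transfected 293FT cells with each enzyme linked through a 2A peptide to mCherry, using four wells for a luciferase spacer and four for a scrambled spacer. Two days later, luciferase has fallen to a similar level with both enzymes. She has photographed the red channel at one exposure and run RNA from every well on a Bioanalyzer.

The customary test, rejecting whichever enzyme yields fragments below 28S, can discard the better enzyme. Roughly, fragment signal equals collateral activity multiplied by preference for rRNA. That preference appears to vary, so DjCas13d can show nothing while dysregulating hundreds of genes, and cleaner hfCas13d can show bands.

Now consider mCherry, which neither spacer recognizes. Its brightness equals background plus baseline expression multiplied by the fraction spared. Subtracting background and dividing within each enzyme removes the baseline:

Retention = (targeting − background) / (scrambled − background).

Select the retention nearest one, provided the gap exceeds replicate noise, whatever the traces show.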